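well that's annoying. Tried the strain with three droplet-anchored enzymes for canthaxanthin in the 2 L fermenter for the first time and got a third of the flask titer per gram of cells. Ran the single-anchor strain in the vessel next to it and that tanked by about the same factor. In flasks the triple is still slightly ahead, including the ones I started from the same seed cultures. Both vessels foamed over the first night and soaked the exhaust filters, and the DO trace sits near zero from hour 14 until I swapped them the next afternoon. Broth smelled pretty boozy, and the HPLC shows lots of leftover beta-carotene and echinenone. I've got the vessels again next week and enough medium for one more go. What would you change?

I'd fix the oxygen supply and keep the strains as they are. The wet filters most likely choked the airflow, and everything else fits: the cells made ethanol, and the ketolase, which needs oxygen, stalled at beta-carotene and echinenone. Both strains falling equally while the same seeds did fine in flasks points to the vessels.

Tackle the foam first. Add about 0.1 to 0.2 mL/L of antifoam before inoculating, with more on a foam probe or slow timed dosing, but go sparingly because it reduces oxygen transfer. Keep the working volume to about 1 to 1.2 L, run the exhaust condenser cold, and put a sterile catch bottle ahead of the filter. Fit a second filter on a clamped Y branch so swapping takes seconds.

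Hold DO at 30% or more, starting around 0.5 to 1 vvm and cascading stirring first, then air, then oxygen if you have it. Extra air tends to worsen foam. Calibrate the probe after autoclaving, set a low DO alarm, and time the inoculation so that hours 12 to 24 fall when someone is there.

The other possible contributor is sugar overflow, since S. cerevisiae makes ethanol in excess glucose even with plenty of air. If you batched much more sugar than in the flasks, start at 20 g/L and feed the rest slowly once the ethanol is consumed. Otherwise, keep the recipe and match the flask temperature. If DO sags at maximum stirring, check exhaust flow: weak flow means a blockage, while normal flow means you should cut any feed or add oxygen.

Beforehand, do a water run to test the cascade and exhaust without spending medium. Then run both strains again with parallel flasks, sampling biomass, glucose, ethanol and carotenoids twice daily, and harvest once canthaxanthin plateaus. Around hour 24, move some broth from each vessel into a baffled flask. If it converts better there despite good vessel DO, look next at pH and antifoam.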